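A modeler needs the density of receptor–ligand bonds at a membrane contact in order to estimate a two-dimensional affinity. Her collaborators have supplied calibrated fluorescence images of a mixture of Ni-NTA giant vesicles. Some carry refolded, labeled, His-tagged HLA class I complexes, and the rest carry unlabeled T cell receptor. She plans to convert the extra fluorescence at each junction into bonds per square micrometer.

Fluorescence counts ligand regardless of what holds it. After background subtraction,

I(contact) = I(free A) + I(free B) + S + T,

where T is receptor-bound ligand and S is self-bound ligand. Her conversion assumes S = 0, yet such class I preparations can join vesicles unaided, inflating the apparent affinity.

Omitting receptor sets T = 0, so ligand-only vesicles at matched loading give S = I(contact) − I(free A) − I(free B). Evidence on its size is limited, so measure each preparation. Because this S describes ligand–ligand junctions, color the receptor vesicles separately and fit only ligand–receptor junctions.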